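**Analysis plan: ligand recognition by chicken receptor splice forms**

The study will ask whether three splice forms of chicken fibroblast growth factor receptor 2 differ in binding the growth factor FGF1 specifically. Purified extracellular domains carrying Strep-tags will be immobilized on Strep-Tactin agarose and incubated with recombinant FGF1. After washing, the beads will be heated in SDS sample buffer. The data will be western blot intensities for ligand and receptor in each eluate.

Most analysts would simply divide ligand by receptor. However, recombinant FGF1 sticks strongly to streptavidin-agarose itself. That is not established for Strep-Tactin, but similar sticking would make a non-binder look positive.

We will first blot FGF1 eluted from empty resin beside receptor pull-downs and input fractions, matching dose and washes. If background is substantial, we will try different blocking, washes or supports and retest, since another ligand cannot measure FGF1 binding. Once background is far below the receptor signal, we will compare (FGF1 − empty-resin signal) ÷ captured receptor.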